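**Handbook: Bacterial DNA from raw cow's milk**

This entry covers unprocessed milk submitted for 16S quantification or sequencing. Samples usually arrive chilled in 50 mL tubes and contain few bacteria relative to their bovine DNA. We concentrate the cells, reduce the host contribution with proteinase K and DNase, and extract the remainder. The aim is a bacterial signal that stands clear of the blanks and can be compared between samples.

These samples are rich in casein, which clots with the cells if milk is spun untreated.

1. **Add EDTA while the milk is still whole.** Use 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE per 45 mL milk. Binding calcium disperses the casein micelles. Briefly treating the pellet instead leaves roughly a quarter to a third of the signal, however adequate the dose looks.
2. **Then centrifuge** at 13,000 × g for 20 minutes at 4 °C. Check for clots, because residual casein probably obstructs proteinase K.
3. **Deplete host DNA and inactivate the DNase** before lysis, so that bacterial DNA survives.
4. **Lyse with enzymes and beads, then purify.** Either treatment alone can miss bacteria.
5. **Read 16S qPCR against blanks.** Total yield misleads because depletion removes most DNA.
6. **Fix the order for the whole project.** A switch can resemble a change in load.

Support for step 1 is narrow and does not separate timing from dose or contact time. Verify the benefit on replicate portions of one milk.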